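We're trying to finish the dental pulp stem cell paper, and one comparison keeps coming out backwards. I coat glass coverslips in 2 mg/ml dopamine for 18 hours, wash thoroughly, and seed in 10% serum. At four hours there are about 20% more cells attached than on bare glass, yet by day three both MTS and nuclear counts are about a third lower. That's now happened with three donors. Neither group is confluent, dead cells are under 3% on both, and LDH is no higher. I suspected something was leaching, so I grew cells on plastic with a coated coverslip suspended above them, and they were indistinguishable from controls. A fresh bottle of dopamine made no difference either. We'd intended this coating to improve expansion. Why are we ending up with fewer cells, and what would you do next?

Most likely the cells divide more slowly when touching polydopamine, since your controls argue against death and leaching. On a surface that already supports cells, a heavy coat can improve attachment yet slow division, so the early lead is lost within one to three days. This varies between labs and the mechanism is unsettled, so confirm it in your cells. I'd try these in order:

1. Lighten or cover the film, since serum alone won't offset it. Coat for one to two hours, or graft on collagen I. Fibronectin at 10 µg/ml for an hour is another option.
2. Check alkaline phosphatase at day seven, in case early differentiation contributes, and try a shorter coat if it's raised.

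Compare bare glass and both coating times, each with and without the protein, using a two-hour EdU pulse on day two and counts at four hours and on days one and three. Lower labelling would confirm slower cycling.

If nothing restores growth, expand on tissue culture plastic and report better attachment but slower expansion, which three donors already support.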